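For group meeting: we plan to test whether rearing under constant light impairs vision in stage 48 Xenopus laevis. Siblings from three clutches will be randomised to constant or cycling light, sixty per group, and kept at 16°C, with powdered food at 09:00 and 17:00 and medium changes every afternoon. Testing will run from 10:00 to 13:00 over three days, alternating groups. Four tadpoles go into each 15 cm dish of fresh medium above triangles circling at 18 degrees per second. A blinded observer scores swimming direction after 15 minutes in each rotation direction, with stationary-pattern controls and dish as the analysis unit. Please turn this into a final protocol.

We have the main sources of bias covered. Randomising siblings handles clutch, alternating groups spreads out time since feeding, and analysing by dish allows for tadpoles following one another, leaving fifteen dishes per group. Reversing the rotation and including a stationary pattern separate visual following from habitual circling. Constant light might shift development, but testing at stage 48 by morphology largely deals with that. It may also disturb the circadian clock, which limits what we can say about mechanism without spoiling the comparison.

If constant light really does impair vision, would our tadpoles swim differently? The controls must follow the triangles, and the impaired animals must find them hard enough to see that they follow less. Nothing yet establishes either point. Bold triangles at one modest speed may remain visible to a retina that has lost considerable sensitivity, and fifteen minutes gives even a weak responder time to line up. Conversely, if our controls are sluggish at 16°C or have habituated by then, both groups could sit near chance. No stimulus will help unless the animals swim, so what state will they be in when they reach the dish? All will have been fed one to four hours earlier. A meal could plausibly enliven or quieten them, and only experiment supplies the answer, which on the little evidence so far is that full ones tend to lie still. Alternating groups would just share that loss between them. The size of the effect is not well established, making a day's fast a starting point.

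We will transfer both groups to food-free medium 24 hours before their test and give nothing, including that morning's meal, until it ends. Beforehand, fasted spare controls will show whether most swim and remain healthy, and let us choose a contrast that gives clear but submaximal following. Rearing, rotation speed, stationary controls and blind scoring stay as proposed, with ten dishes daily run in parallel batches. We will score animals as clockwise, anticlockwise or other, average following across both rotations, and compare dishes within clutches.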